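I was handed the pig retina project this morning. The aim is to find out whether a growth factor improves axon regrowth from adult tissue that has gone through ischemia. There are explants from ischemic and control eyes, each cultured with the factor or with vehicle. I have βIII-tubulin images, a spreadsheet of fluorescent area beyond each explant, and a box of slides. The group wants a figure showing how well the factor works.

Before plotting, I need to know what is fluorescing. Ischemia sends more astrocytes and Müller cells out of retinal explants, and some stain for βIII-tubulin. A factor that simply encouraged them could look like an axon treatment. The evidence is limited and comes from rats, so I'll have to check the glial share in our pig images.

My priority is restaining for GFAP. On coded slides, I'll count slender, continuous fibers with tubulin but no GFAP as they pass 200 µm from the tissue margin. Where they lie on glia, I'll use confocal slices, since masking GFAP would cost me real axons. I'll average five to eight attached explants per retina and treatment, then make comparisons within animals.

To audit the spreadsheet, I'll sort the tubulin signal into axonal, glial and ambiguous portions. Any axonal benefit should hold with and without the ambiguous portion, and should agree with my counts.

If the slides can't be restained, I'll give provisional counts of clearly traceable fibers and say that the area could represent axons, glia or both.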